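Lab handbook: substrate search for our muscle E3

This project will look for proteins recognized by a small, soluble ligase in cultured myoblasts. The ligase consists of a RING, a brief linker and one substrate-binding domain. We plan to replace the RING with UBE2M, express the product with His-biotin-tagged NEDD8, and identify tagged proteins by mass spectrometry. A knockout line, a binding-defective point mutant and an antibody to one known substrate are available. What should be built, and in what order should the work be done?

Build the single RING-deleted design as planned. A panel of lengths is called for with membrane ligases: the long AMFR fusion labels poorly despite being expressed, while short cytosolic pieces label better. Our ligase has no membrane region, and removing its RING already leaves the shortest useful fragment.

1. Clone the intact binding domain with UBE2M in place of the RING. Further trimming would cut into the domain that recruits substrates.

2. Prepare the controls. Unfused ligase supplies the baseline. Unfused UBE2M and a fusion carrying the binding mutation show which labeling occurs independently of substrate binding.

3. Express the fusion and controls in parallel with tagged NEDD8 in the knockout myoblasts. This keeps conditions comparable and removes competition from the endogenous ligase.

4. Blot for the fusion, total NEDD8 conjugates and modification of the known substrate. Expression alone does not demonstrate activity, and extra conjugates alone could be background. Continue when total labeling rises and the substrate is modified. Otherwise, redesign before spending instrument time.

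5. Purify on nickel and then streptavidin, and submit the samples with their controls. The two steps use both parts of the tag to reduce carryover of untagged proteins.

6. Look for known partners among the enriched proteins, because their recovery supports the screen. Leave the ligase itself out of the count, since its peptides probably come from the construct. Do not treat the number of hits as a measure of specificity.

7. Test new candidates by endogenous co-immunoprecipitation, binding between purified proteins, and denaturing ubiquitination assays with and without ligase overexpression. These address association in cells, direct contact and ligase-dependent ubiquitination, respectively.

Order the one fusion and its controls. This protein needs no truncation series.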